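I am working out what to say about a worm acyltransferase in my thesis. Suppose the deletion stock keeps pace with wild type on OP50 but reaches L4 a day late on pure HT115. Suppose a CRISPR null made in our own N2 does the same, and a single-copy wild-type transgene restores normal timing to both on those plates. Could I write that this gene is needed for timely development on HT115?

What could make that sentence wrong? A stock can carry a second mutation that barely shows until the food changes. RB2355 is like that: its severe delay on HT115, which needs no RNAi, comes from the copper importer gene *chca-1*, although its listed deletion is in *lev-1*. If I had just one stock, checked by PCR and by growth on OP50, I would need to compare it with wild type and an independent allele on HT115 free of OP50.

But my case already includes a null made separately in N2, which would not have inherited the deletion stock's stray mutations. It also includes rescue on the very food that causes the delay, and restoring the acyltransferase would not be expected to repair an unrelated defect. A shared phenotype in independent alleles, together with rescue, is what assigns a diet-dependent effect to a gene. That holds whichever property of the bacteria is responsible.

There is no reason to hunt for another mutation. Given those results, I will write the sentence as it stands.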